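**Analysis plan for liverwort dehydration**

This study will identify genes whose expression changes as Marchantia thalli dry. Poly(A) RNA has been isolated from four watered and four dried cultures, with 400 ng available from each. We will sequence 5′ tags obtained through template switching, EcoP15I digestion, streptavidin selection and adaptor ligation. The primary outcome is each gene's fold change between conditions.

The usual first choice would be to attach biotin to the switching oligo alone, so that only 5′ ends are recovered. That design can admit unwanted products containing the oligo-dT primer's sequence, and discarding them computationally cannot restore lost depth. We will therefore place 5′ biotin-TEG on both oligos to limit their production.

We accept that poly(A)-end fragments will be recovered too. Final PCR will use the ligated adaptor and a handle unique to the switching oligo, so those fragments should not undergo exponential amplification.

As support for this choice is sparse and qualitative, we will assume no particular improvement. Our pilot quality measure will be the number of reads containing the reverse-transcription primer, in either orientation, divided by all reads before filtering.

Expression will equal 1,000,000 times a gene's tags divided by all mapped tags, with no length correction. Incomplete gene models will be extended over observed peaks without overlapping same-strand neighbors. We will flag internal EcoP15I sites, which can skew nearby counts, and verify selected fold changes by qRT-PCR.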